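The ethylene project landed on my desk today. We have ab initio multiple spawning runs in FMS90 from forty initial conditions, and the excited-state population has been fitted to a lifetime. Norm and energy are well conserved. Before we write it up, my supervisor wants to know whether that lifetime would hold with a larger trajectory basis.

The obvious move is to raise omax to 0.9 to admit more functions, but that can shrink the basis. Although omax caps a back-propagated child's overlap with existing functions, it is also the minimum parent-child overlap at the spawning point. At 0.9 that minimum rejects useful children, while at 0.1 the cap does. Either can lengthen the lifetime without spoiling norm or energy conservation. I will rerun the same initial conditions at 0.4, 0.5 and 0.6, check that they agree, and quote the lifetime from that range.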